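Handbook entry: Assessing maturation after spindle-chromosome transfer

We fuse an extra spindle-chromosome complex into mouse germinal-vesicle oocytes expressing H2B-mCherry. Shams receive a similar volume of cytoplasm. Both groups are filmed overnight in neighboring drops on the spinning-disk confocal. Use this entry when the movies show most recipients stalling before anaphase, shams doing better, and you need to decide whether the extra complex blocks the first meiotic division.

Score both groups without filming before you blame the transfer. Neighboring drops receive equal light, but recipients may tolerate it less well, which can enlarge a defect or create one. This would happen every night, so repeat sessions and small P values offer no protection.

1. Compare filmed shams with our usual incubator maturation rate. A shortfall points to imaging or handling stress. Continue even if they look healthy, because only the recipients may be sensitive.

2. Divide each batch into filmed recipients, filmed shams, incubator recipients and incubator shams. This is the essential step, since it reveals what transfer does without imaging. Match reporter injection, fusion, medium and timing so that none can explain a difference.

3. Score polar body extrusion in all four groups at the same hour, because this endpoint needs no movie. Make chromosome spreads too, since extrusion can occur without segregation.

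4. Subtract the recipient proportion dividing from the sham proportion in each condition. The filmed deficit minus the incubator deficit estimates how much depends on imaging. Its approximate standard error is √[Σ p(1−p)/n], summed over the four groups, where p is the proportion dividing and n is the group size. Check that batches agree, so that one bad night does not decide the answer.

5. Attribute any deficit remaining in the incubator to the transfer. If it vanishes, and its confidence interval excludes a meaningful effect, report an imaging-dependent failure. A wide interval calls for more oocytes.

6. If imaging contributes, keep some oocytes unlit on the stage to distinguish light from chamber conditions. Lower the exposure or fix the chamber, then confirm recovery.

Until then, record that fewer recipients entered anaphase under live imaging, possibly through greater sensitivity to it. The movies still show chromosome behavior, although the dividing cells are a selected subset. Skip the extra groups only if a similar-sized defect is already established in never-filmed oocytes manipulated at this stage.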